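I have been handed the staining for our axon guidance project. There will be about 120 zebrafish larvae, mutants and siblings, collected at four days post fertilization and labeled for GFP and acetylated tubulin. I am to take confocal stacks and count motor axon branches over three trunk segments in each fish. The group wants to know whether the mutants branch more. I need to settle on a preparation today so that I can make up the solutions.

With this many larvae, I wonder about trichloroacetic acid fixation and collagenase, which let brains be swirled free in bulk. That helps when eyes, jaw and gills cover the brain regions being imaged and every head would otherwise need dissecting. My axons are in the trunk, though. Those organs do not cover them, so I have no dissection to save, and breaking up the bodies would destroy what I am counting. I will fix in paraformaldehyde, permeabilize and stain the larvae whole as usual, and mount them on their sides.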